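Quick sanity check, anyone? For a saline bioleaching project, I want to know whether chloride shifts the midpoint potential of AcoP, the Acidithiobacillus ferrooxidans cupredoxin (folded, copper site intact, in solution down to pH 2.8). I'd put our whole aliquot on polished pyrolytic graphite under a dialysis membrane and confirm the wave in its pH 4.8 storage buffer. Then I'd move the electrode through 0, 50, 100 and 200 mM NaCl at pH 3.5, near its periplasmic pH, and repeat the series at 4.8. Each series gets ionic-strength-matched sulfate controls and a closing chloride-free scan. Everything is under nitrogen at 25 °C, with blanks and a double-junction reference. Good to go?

A potential that moves with NaCl could reflect ionic screening, reference drift or a deteriorating protein layer. The matched sulfate series addresses screening, the double junction limits reference artefacts, and the closing chloride-free scan separates a reversible shift from lasting change. Blanks and nitrogen cover background waves and oxygen. A reversible shift beyond the sulfate response would therefore be reasonably persuasive.

A flat response or a vanishing wave at pH 3.5 would be harder to read. Chloride might do nothing, or the protein giving the signal might have been altered by acid at the electrode. Stability down to pH 2.8 was established in solution, whereas the wave comes from molecules contacting graphite, often adsorbed on it. Lowering the pH changes the charge on both protein and surface, and could disrupt electron transfer, promote unfolding or release copper. Cycling also generates Cu(I), whose histidine ligands are more readily protonated and which chloride can complex. The membrane keeps the protein nearby but prevents none of this.

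Such damage is only a risk, but the proposed order makes it expensive. The whole aliquot would meet the untested condition before you had any chloride data at the pH where the wave was confirmed. If the change were irreversible, the later pH 4.8 series would be lost or would describe altered protein. The closing scan could reveal the damage but could not undo it, and reversing the order costs nothing.

Run the complete pH 4.8 series first, including its sulfate controls and closing scan. Then move to chloride-free pH 3.5 buffer and check that the wave settles to a steady size and shape, allowing for an ordinary pH shift in potential. If it does, finish that series. If it keeps fading or broadening, return to pH 4.8 and report the chloride result for that pH alone, leaving pH 3.5 unresolved.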